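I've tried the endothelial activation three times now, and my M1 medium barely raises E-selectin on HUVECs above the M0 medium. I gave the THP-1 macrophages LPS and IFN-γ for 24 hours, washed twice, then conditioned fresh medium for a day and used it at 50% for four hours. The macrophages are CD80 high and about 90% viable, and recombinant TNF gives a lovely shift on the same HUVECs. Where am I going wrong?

You're most likely washing away the cytokines you need. THP-1 macrophages release most of their TNF in the first several hours after LPS, and by 24 hours production has dropped sharply. Your medium covers hours 24 to 48 with no stimulus present, so it may contain little TNF or IL-1β even though CD80 stays high. Your recombinant TNF result shows that the HUVECs and staining work, and four hours is right for E-selectin.

Next time, stimulate with 100 ng/mL LPS and 20 ng/mL IFN-γ for two hours, wash three times, and collect for the next six hours, at about a million cells per mL. Spin the medium, freeze single-use aliquots at −80°C and use it at 50% as before. HUVECs respond to LPS directly, so include medium from cell-free wells taken through the same stimulation and washes.

The quickest check is a TNF ELISA comparing the first 24-hour supernatant, your current medium, the new early collection and M0 medium. Plenty of TNF early and little in your current medium would confirm the timing problem. Run a TNF titration on the HUVECs from 0.01 to 10 ng/mL too, since your positive control may be far stronger than anything in the medium.

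The other possibility is that your M0 medium is already activating, because PMA alone can leave THP-1 cells inflammatory. Compare it with unconditioned medium at the same dilution. If M0 is raised, reduce PMA to about 10 to 25 ng/mL for 24 to 48 hours and rest the cells for two to three days before stimulating.

If the early collection is still weak, halve the collection volume or use the unwashed supernatant from the first 6 to 24 hours. For the latter, include a matched LPS and IFN-γ control and block TLR4 on the HUVECs with about 1 µM TAK-242, so you can attribute the response to macrophage products.

To avoid carryover altogether, measure TNF, IL-1β and other candidates in the first 24-hour supernatant from three batches, then add recombinant versions to fresh medium at the mean concentrations. Check that this cocktail plus LPS and IFN-γ reproduces the supernatant's effect at matched serum and dilution. If so, the cocktail alone estimates what those cytokines contribute. A mismatch suggests missing factors or wrong active doses.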